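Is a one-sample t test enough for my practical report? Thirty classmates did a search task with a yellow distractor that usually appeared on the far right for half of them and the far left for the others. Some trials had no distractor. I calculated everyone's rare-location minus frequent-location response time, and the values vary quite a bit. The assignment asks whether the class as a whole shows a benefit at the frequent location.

Yes. Extra work would be needed if you were correlating classmates' scores with another ability, because those scores partly reflect attentional capture and can owe their reliability to a few extreme people. You would then adjust for capture using the no-distractor trials and recheck reliability without bivariate outliers.

Your assignment concerns the class mean, however, and the standard error already accounts for the variation you noticed. Check the histogram as usual, calculate t = mean/(SD/√30) with 29 degrees of freedom, and report the average benefit with its confidence interval.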